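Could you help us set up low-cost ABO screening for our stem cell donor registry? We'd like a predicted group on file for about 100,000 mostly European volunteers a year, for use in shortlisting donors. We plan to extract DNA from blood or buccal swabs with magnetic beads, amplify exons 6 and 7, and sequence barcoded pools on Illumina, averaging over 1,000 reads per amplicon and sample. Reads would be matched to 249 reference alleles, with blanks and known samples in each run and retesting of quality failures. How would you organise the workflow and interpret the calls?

Exons 6 and 7 encode most of the transferase, including the common determinants of A, B and O, so they suit your purpose. If a donor's predicted group proved wrong despite clean controls, I would first suspect a variant outside the amplicons, such as a promoter, enhancer or splice change, or a Bombay phenotype caused by FUT1. More reads would not reveal these. In mostly European volunteers, though, they should affect roughly a few per thousand at most, and probably fewer. Errors would need to approach several percent to undermine shortlisting, especially as selected donors get serology and ABO mismatch does not preclude transplantation.

The other quiet failure is allele dropout, from a primer-site variant or a poor swab, which could make an AO donor appear OO. Your known samples could pass while this happened. It should be uncommon with primers placed clear of common variants and a minimum DNA input, since high depth cannot compensate for too few templates.

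I would go ahead, processing about 2,000 samples a week in barcoded plates, with separate pre- and post-PCR areas, dual indexes and control positions that identify each plate. Cover c.261 in exon 6 and use overlapping exon 7 amplicons extending past c.1061. Validate on several hundred serologically typed donors, including both sample types, and use them to set thresholds for allele balance and depth, perhaps 100 reads per amplicon.

Intersect the allele matches across amplicons and report a group when the plausible pairs agree. AA or AO predicts A, BB or BO predicts B, AB predicts AB, and OO predicts O, remembering that some O alleles lack the c.261 deletion. Retest failures, and flag novel sequences, weak alleles and ambiguities that change the group. Store each result as a genotype-predicted group and confirm it serologically at donor work-up. I would expect better than 99% agreement.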